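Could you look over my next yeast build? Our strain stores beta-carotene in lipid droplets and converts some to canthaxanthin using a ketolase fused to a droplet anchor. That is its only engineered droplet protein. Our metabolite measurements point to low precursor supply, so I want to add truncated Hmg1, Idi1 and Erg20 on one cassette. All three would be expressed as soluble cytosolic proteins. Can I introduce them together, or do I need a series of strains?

Introduce them together. I would ask for separate strains if the new enzymes were also headed for the droplets. Anchored proteins appear to compete for space there, so extra fusions can reduce the amount of one that was already helping. Reports of lost yield are inconsistent, and such a design needs checking against its best single fusion. Your additions stay in the cytosol, however, so the ketolase gains no rival for the surface.

1. Integrate the whole cassette into the current producer, leaving the ketolase fusion as it is. Use different promoters and terminators to limit recombination between repeats.

2. Verify the integration and pick several independent transformants, since clones can vary.

3. Grow them beside the current producer in the same medium and harvest at the same time.

4. Measure biomass, beta-carotene and canthaxanthin. Include squalene if you can, because extra precursor can also flow toward sterols.

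Keep a clone that reproducibly makes more canthaxanthin and still grows well. This is an ordinary precursor supply project, and one build is a sensible start.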